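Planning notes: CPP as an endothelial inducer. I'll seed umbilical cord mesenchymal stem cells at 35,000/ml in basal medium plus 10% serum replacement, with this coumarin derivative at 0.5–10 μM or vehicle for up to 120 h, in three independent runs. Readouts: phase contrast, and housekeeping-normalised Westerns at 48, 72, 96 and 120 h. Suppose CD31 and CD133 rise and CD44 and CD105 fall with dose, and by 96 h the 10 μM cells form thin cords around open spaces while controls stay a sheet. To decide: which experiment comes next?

The pattern combines gain of an endothelial marker, loss of mesenchymal markers and a change in organisation. One alternative is injury, since dying or retracting cells can leave strands around gaps and lose surface proteins. To explain everything, however, toxicity would also have to raise CD31 and CD133 relative to housekeeping protein in a dose-dependent way. General damage does not readily do that, and selective survival would require a pre-existing positive subpopulation and substantial enrichment. Some cell loss at 10 μM remains possible, but it is the less likely explanation for the whole pattern.

The larger uncertainty is whether the cells function as endothelium. CD133 is a progenitor marker, CD105 is also expressed by endothelial cells, and cords on plastic are only suggestive.

The next experiment should therefore test endothelial function. Treat with 10 μM CPP or vehicle for 96–120 h, wash, and replate equal numbers of viable cells for a Matrigel tube assay, with umbilical vein endothelial cells as the positive control. Recording yield and live/dead counts at harvest will check for injury at little cost. Because mesenchymal cells can also form transient networks, pair this with acetylated LDL uptake and junctional VE-cadherin staining, using channels clear of any coumarin fluorescence. Gains over vehicle in these assays would support endothelial-like differentiation.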